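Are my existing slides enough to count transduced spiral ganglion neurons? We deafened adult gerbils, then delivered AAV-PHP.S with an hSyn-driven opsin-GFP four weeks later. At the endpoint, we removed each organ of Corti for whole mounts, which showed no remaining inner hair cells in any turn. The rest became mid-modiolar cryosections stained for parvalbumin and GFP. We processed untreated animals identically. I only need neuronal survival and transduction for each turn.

Yes, count the slides you have.

Thin mid-modiolar sections become a problem when an ear contains inner hair cells and you want to know whether they express the transgene. With AAV-PHP.S, hSyn can drive expression in most of them, and a cut across their row shows too few to judge. That question calls for sections about 220 µm thick, perpendicular to the modiolus. Your whole mounts show that there are no inner hair cells left to score, and your cryosections already pass through the ganglion in each turn.

Outline Rosenthal's canal in several nonadjacent sections. Count parvalbumin-positive somata, then score GFP using one background-based threshold rule throughout. Keep section thickness and counting rules the same between groups, and treat each animal as one replicate.

Divide positive density by total density for transduction among survivors, and total density by untreated density for survival. Add positive density over untreated density, since a depleted ganglion can give an impressive percentage. Any loss relative to those controls reflects deafening and delivery together.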